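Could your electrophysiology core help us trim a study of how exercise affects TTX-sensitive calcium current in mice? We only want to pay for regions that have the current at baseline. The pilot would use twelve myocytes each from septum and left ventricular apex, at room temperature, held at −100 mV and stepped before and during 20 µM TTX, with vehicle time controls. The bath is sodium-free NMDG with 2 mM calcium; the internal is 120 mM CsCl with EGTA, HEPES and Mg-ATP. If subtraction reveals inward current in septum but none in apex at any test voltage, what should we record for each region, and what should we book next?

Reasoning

I start with what the subtraction measures, which is the net current through everything TTX blocks. Holding at −100 mV should make the channels available, 20 µM should block most cardiac sodium channels, and the vehicle controls cover rundown. Twelve cells is reasonable for a pilot if they come from several mice. External NMDG is effectively impermeant, so calcium is the plausible inward carrier.

The pipette side is less tidy. Cesium passes through sodium channels poorly, but so does calcium, and here 120 mM cesium inside faces only 2 mM calcium outside. With no external cesium, its flux can only be outward, and TTX would remove that along with the calcium influx. The difference trace is therefore calcium entry minus cesium exit.

Would stepping across voltages rescue the measurement? The two fluxes can't cancel everywhere, but they needn't. At negative voltages, where calcium is favored, few channels open, and as more open with depolarization, cesium efflux grows. A small inward current could stay within the noise and then turn outward. The septal result shows that calcium can win in these solutions, but a modest regional difference in relative permeability or channel density could hide it in the apex. Outward TTX-sensitive current in the apical traces would support that reading. I think masking is a real risk, though I can't say it is more likely than true absence.

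I'd record the septum as having net inward TTX-sensitive current consistent with calcium entry, and the apex as having no net inward current detected with internal cesium, with its calcium current unresolved. Next I'd book a small apical repeat with NMDG replacing the internal cesium, including a few septal cells as positive controls. The septal exercise work can go ahead, and I'd drop the apex only if that repeat is also negative.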